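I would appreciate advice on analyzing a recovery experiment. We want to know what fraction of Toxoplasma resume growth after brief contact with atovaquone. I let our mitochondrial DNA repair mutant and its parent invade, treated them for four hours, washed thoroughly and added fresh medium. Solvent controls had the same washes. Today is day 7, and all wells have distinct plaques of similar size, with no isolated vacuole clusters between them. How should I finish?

Most people would fix today and normalize to the solvent wells, and that is the right choice for your experiment. Waiting until about day 12 matters when atovaquone stays in the medium and surviving repair mutants grow too slowly to make visible plaques within a week. You removed the drug after four hours. Your similar plaque sizes and lack of lagging clusters confirm that the recovered parasites have had enough time.

Fix all plates together with methanol, stain with crystal violet, and count every plaque under a stereomicroscope. For each strain, calculate percent recovery as 100 × plaques after the pulse / plaques in its washed solvent control. Average the replicate wells within each run, and compare strains across independent runs. Holding these plates longer would only risk losing counts as the plaques run together.

Label the result as recovery after a four-hour exposure, and state the concentration and fixation day. It answers the question you asked, although it does not establish how either strain fares under continuous treatment.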